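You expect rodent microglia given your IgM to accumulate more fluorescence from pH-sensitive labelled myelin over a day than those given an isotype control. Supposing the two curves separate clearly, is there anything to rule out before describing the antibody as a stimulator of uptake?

Rule out a fall in the control curve. At least one control IgM product can push this signal below its basal level, opening a gap even when the test antibody does nothing.

Run both IgMs beside vehicle wells containing cells and myelin on every plate, in three or more independent experiments. Subtract background, then divide each IgM signal by vehicle. A control ratio below 1 means that the gap overstates stimulation. Keep the antibody-to-isotype comparison as evidence of specificity, and use the word "stimulator" only when the antibody-to-vehicle confidence interval clears 1.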